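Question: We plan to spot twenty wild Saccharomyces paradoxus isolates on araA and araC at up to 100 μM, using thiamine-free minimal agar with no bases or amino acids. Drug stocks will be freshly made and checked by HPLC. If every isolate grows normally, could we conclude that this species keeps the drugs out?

Best answer: Degraded drug would be most people's objection, and your HPLC check answers it. The difficulty is that you'd be locating a block in a chain of events by observing only its end. Something that needs chemical activation is just as harmless sitting unchanged inside a cell as outside. Your isolates might import both nucleosides and scarcely phosphorylate them, sending you after a permeability barrier that doesn't exist.

In the close relative S. cerevisiae W303, on defined medium without thiamine, adenine, uracil and leucine, the main bottleneck is indeed the first phosphate. Adding human adenosine kinase (ADK) and deoxycytidine kinase (DCK) makes it respond to both drugs using only its own transporters.

I'd suspect that in your species too. To find out, make a Pol δ proofreading mutant of one isolate, and compare it with and without both kinases, confirming expression and titrating from 10–20 μM. Inhibition that appears with the kinases alone would show that the drugs do get in.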